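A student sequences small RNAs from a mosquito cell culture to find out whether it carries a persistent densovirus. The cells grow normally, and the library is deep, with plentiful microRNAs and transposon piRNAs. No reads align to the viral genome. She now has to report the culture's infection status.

**1. What can she report today?**

She should write "undetermined; no viral small RNAs detected." Her library shows what the silencing pathways process. One infected stock can yield essentially no densoviral small RNAs while another of the same line yields plenty. Evidence for this is limited, so its frequency is unknown.

**2. Do the healthy cells and strong host signals make "uninfected" a safe call?**

They do not. Persistently infected cells often grow well, and host reads show only that the library worked. Extra depth cannot recover molecules the cells never made.

**3. What would settle the matter?**

She must test this stock directly. She should run RT-PCR on random-primed cDNA from total RNA, with two viral amplicons, a host ribosomal protein gene, and positive and no-template controls. Because viral DNA can carry over, she should compare untreated, DNase-treated and RNase-treated aliquots. Signal that survives DNase and needs reverse transcriptase indicates transcripts, while signal that survives RNase indicates DNA. A confirmed positive overrides the empty profile, and only a controlled negative justifies "virus not detected."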